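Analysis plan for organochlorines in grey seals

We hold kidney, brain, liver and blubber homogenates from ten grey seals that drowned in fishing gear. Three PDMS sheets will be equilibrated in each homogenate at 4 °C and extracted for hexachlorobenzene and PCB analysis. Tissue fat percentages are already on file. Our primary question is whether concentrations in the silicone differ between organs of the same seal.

Lipid uptake by PDMS is organ-specific and does not follow fat content: brain should add roughly 0.3% to sheet weight, and the leaner kidney about double. Because this lipid carries analyte, neither a common factor nor fat percentages will remove the bias.

We will therefore weigh every sheet, clean and dry, before and after exposure and compute C = A/[m(1 + Kf)] from its blank-corrected amount A, initial mass m and own fractional gain f. K is the compound's lipid/PDMS partition coefficient, defaulting to 23. The expected gains are uncertain, so replicates and blanks will test them.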